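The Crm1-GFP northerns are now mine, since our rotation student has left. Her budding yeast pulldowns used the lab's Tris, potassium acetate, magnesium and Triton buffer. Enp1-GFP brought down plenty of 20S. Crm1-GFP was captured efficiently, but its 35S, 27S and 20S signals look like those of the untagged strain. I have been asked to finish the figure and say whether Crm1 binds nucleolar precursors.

I can't call this negative, because even Crm1's established cargoes are missing. This buffer can strip Crm1 of every pre-ribosome while an assembly factor like Enp1 behaves perfectly.

I'll redo binding and washing in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with no extra Ran. That should recover all three precursors. Since the evidence is slim, half my extract stays in the old buffer for comparison. I'll judge 35S only once 27S and 20S appear.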